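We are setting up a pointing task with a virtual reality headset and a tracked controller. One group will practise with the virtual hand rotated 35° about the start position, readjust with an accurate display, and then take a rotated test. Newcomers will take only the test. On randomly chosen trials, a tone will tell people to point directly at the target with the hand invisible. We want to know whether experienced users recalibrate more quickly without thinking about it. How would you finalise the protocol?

Two changes matter most: remove the tone trials, and give your newcomers matching practice with the accurate display.

Experienced users will start aiming off target almost at once, while newcomers are still working out what to do. Whenever someone fails to switch at the tone, that aim enters your measure. The group difference becomes the implicit difference plus a fraction of the aiming difference, which can favour experienced users by several degrees even if they recalibrate less. I would proceed this way.

1. Make the virtual hand follow a fixed path 15° off target. Tell everyone that its direction is independent of theirs and that they should ignore it and point straight at the target. Allow 80–100 four-target cycles per exposure. If steering is essential, keep the rotation, collect an aim report before every movement, and subtract it from hand angle.
2. Follow each exposure with about ten cycles of direct pointing without feedback. Automate the transition, because adaptation drops by around a quarter in a minute.
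3. Clear the first exposure by reversing the fixed path until median hand angle stays within 5° of the target for six cycles, then give at least thirty accurate cycles. Restoring the true display immediately would reveal the drift and invite strategies. With a steerable rotation, give at least as many accurate cycles as learning cycles. Check for rebound after one-minute breaks.
4. Give newcomers the same amount of accurate practice. It can reduce subsequent adaptation by a few degrees, which you would otherwise attribute to experience with the distortion.
5. Specify cycles 3–7 and the last ten beforehand, use two-sided tests, and compare curves by cluster permutation.
6. With the fixed path, confirm steady reaction times, aftereffects close to late adaptation, and no admitted re-aiming.

The fixed path measures only recalibration, and findings vary between tasks, so compare both versions in your headset before generalising.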